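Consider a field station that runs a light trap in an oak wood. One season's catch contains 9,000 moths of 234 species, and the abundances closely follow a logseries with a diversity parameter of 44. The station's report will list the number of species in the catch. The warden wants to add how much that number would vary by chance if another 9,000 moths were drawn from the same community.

The warden's question concerns a catch of the size already taken. Fisher's variance misleads when it is attached to a total projected far beyond the sample, because it ignores how little was observed. With 1% of a region sampled, the real standard error is then three to five times larger.

Nothing is projected here, so the classical formula applies. Since 9,000 greatly exceeds α = 44, use its limiting value, α ln 2 ≈ 30.5. Report 234 species with a sampling standard error of about 5.5, assuming that individuals are caught independently.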